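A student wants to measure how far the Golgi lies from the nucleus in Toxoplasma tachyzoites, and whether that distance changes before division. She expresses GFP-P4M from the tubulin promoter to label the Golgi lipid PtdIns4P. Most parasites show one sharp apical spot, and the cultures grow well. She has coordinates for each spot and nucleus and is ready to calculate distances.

An abundant, tight-binding lipid probe can create the structure it labels. In Toxoplasma, strong P4M expression often gathers undersized vesicles of dense granule cargo into an apical cluster.

**1. Will her coordinates locate the Golgi?**

Many probably will not, because the cluster is a separate, post-Golgi structure. P4M also shifts to the Golgi as division begins, which could masquerade as organelle movement. Healthy growth is no reassurance, since affected parasites grow normally.

**2. How can she test her spots?**

She should stain the granule protein GRA3 in her line, probe-free parasites and parasites expressing non-binding P4M K568A. Using only the GRA3 channel, she should score granules as dispersed, clustered or absent in at least 50 vacuoles per group in each of three replicates. Clusters that are common only with functional P4M are probe-induced.

**3. What should she measure instead?**

She should take distances from the trans-Golgi marker TgSORTLR in probe-free parasites, recording cell-cycle stage. To see PtdIns4P too, she can use the weaker binder GOLPH3, at a brightness where GRA3 staining matches the probe-free pattern.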